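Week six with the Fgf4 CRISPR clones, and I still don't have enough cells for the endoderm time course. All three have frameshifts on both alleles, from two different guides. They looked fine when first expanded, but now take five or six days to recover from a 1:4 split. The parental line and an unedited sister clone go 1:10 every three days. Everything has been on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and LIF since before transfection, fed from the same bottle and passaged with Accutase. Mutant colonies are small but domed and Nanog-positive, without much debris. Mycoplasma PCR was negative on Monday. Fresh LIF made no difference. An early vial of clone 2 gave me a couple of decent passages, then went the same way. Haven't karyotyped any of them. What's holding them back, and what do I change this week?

My best bet is the long spell without serum. Fgf4-null cells can slow severely in serum-free 2i/LIF, possibly because they lose residual ERK activity or MEK-independent signals. Three clones from two guides, and the same decline from an early vial, point to genotype and medium together rather than a clonal accident.

Add 10% ES-tested FBS to most of each mutant stock now, keeping the fibronectin and 2i/LIF. Recovery may be partial, so check it. As you're short of cells, use small wells to seed the mutants and sister clone at about 20,000 cells per cm², keeping CHIR and LIF throughout, and compare:

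- Your current medium as the reference.
- The same with 10% FBS, which I expect to suit the mutants best.
- If cells allow, serum-free with 0.3 µM or no PD, though neither is an established fix.
- No PD plus 25 ng/ml FGF4 and 1 µg/ml heparin, since PD could mask an FGF4 rescue.

Count at day three and over several passages, and check Nanog. Let the counts set your splits: no thinner than 1:4 for fourfold growth.

If they recover only with FGF4, expand with a low dose, watching for differentiation. If nothing helps, thaw early vials into serum/LIF on gelatin and count chromosomes, which is worth doing before banking anyway.

Before the time course, give all lines two passages in the same medium, probably 2i/LIF with FBS. Remove serum at least a day before starting, as it can mask the cells' own signals. For primitive endoderm, expect the mutants to need added FGF4, so include a rescue arm.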